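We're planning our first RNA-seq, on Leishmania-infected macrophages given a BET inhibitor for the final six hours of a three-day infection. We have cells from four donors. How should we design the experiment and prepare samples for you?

I'd run four conditions per donor: uninfected and infected, each with vehicle or inhibitor. Those 16 libraries let you ask whether the drug acts differently in infected cells, using a model with donor, infection, treatment and the infection by treatment interaction.

- Pilot the dose first. For JQ1, 250 to 500 nM is a reasonable start. Confirm viability and suppression of a responsive gene, such as CCL2, at six hours, with matched DMSO at 0.1% or less.
- Seed 0.5 to 1 million macrophages per well in six-well plates. Use your established infection conditions, or start with five to ten stationary-phase promastigotes per cell. Wash off free parasites after 4 to 24 hours, washing uninfected wells identically.
- Include parallel coverslips to count percentage infection and parasites per cell, since burden varies between donors.
- Handle each donor's four conditions together. Add drug at 66 hours without changing the medium, then lyse directly in the well at 72 hours and store at −80°C. Freeze duplicate wells as backups.
- Extract on columns with DNase treatment. Aim for at least 200 ng at 20 ng/µl, with 260/280 near 2 and RIN of 8 or above. Leishmania rRNA adds extra peaks that can distort the RIN, so inspect the trace before rejecting anything.
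- Send the RNA on dry ice with a sheet listing donor, condition, harvest date, concentration and parasite species. Keep some for qPCR.

I'd use stranded poly(A) libraries, prepared in one batch, with 30 to 40 million read pairs each, mapped to a combined host and parasite reference. Leishmania mRNA is polyadenylated, so you'll capture both, though studying parasite genes may need more depth. Choose rRNA depletion if the RNA is degraded or you want enhancer RNAs.

BET inhibitors can lower transcription broadly, which standard normalisation hides. If that matters to your question, add ERCC spike-ins in proportion to cell number at lysis.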